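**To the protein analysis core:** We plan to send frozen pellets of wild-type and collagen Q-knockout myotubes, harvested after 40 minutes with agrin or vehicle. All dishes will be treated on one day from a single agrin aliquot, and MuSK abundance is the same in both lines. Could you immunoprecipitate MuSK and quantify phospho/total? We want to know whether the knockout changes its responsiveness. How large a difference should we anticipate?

**Reply:** People usually ask first about variable agrin potency, but your single aliquot takes care of that.

Our concern is that you will stimulate one compartment and we will measure all of them at once. A sharp local change can look negligible once it is folded in with unchanged or contrary contributions. Survival analysts see this when a diet protects young worms but not old ones, and a test across the whole lifespan comes back empty.

Your pellets will contain both the surface MuSK that met agrin and the internal MuSK that didn't. In this knockout, expect the surface pool to be down by around two-fifths, with more phosphorylation on what remains. That size rests on few replicates, but we would probably return nearly identical ratios, and you might take altered responsiveness for normal.

Please measure surface MuSK too, which means acting before you freeze anything. Grow an extra dish of each genotype alongside every replicate, and leave it unstimulated, since agrin may cause receptor uptake. Label the intact cells with a biotin reagent that stays outside, then quench and harvest. Include an unlabelled dish as a background control.

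We will run the streptavidin capture and blot for MuSK, transferrin receptor as a loading control, and a cytosolic protein to detect leakage. With each value expressed relative to wild type, your report will list phospho/total, surface MuSK, and the first divided by the second.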